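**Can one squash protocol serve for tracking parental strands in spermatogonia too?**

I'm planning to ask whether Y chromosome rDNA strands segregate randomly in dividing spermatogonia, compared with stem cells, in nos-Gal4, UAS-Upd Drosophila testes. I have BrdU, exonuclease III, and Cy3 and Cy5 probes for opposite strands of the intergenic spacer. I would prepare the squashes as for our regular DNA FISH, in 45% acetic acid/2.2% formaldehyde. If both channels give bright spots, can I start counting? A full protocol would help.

**Best answer**

A quick count would treat every bright spot as a parental strand, and your segregation ratios could include spots that have nothing to do with strand age. With that fixative, CO-FISH on Upd testis squashes gives spacer signal without BrdU incorporation. The evidence is experience with the preparation, not a controlled measurement, but you should switch. Your regular FISH is fine because you denature everything on purpose. Here, probe binding has to depend on removal of the labeled strand.

Add 1 mM EDTA to your reagents, leaving it out immediately before and during step 7, since the enzyme requires magnesium.

1. Give males BrdU for 16–18 hours. Keep a second group without it.
2. Dissect, and let the testes swell in 0.5% sodium citrate for 5–10 minutes.
3. **Fix for 4–5 minutes in 13% acetic acid/4% formaldehyde.** This is the change that matters most, and it yields sister-specific signals good enough to score.
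4. Squash and freeze in liquid nitrogen. Flick off the coverslip, then dehydrate, dry and rehydrate.
5. Incubate with RNase A for 15 minutes at 37°C. Postfix with 4% formaldehyde, dehydrate and dry.
6. Stain for 15 minutes in 0.5 μg/ml Hoechst 33258, then expose to 5400 J/m² of 365 nm light. This nicks DNA containing BrdU.
7. Apply exonuclease III at 3 U/μl for 15 minutes at 37°C. It digests from the nicks and uncovers the parental strand.
8. Wash, soak for 10 minutes in 50% formamide/2x SSC, and dehydrate.
9. Heat the probes alone, at 1.5–3 μM, to 72°C for 5 minutes and chill them.
10. Hybridize for 16 hours at 37°C, wash and mount.

Run the BrdU-free group through all of this at the same time, expecting both channels to be empty, and count your spermatogonia and stem cells on the labeled slides fixed in 13% acid.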